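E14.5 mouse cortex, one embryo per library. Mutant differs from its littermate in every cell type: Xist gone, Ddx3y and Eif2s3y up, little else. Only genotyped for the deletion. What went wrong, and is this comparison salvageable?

Your mutant is almost certainly male and its littermate female. Xist is expressed from the inactive X in females, while Ddx3y and Eif2s3y are on the Y, so this pattern appears in every cell type. Nothing failed technically. The embryos just weren't matched for sex, which is easy to miss at E14.5.

Confirm it by checking Kdm5d and Uty in each library, which should also be confined to the mutant. If you have leftover genotyping DNA, an Sry PCR with an autosomal control will settle it independently.

The data are usable as a pilot. Remove Xist, Tsix and the Y genes from the variable features, cluster the libraries together, and compare cell states and proportions descriptively. Treat X escapees such as Kdm6a, Kdm5c, Ddx3x and Eif2s3x as probable sex effects too. You can't regress sex out, because it is completely confounded with genotype. With one embryo per genotype you also have no replication, so small p values from tests across cells don't establish a mutant effect.

Finding little else suggests that any effect of the deletion is subtle at this stage. Before concluding that, check that the gene is expressed in the control cortex and that reads over the deleted region are missing in the mutant. Look at the alignments, since a 3' assay can still count transcripts from an allele lacking an upstream exon. If that region has no coverage in either library, rely on PCR.

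For a real comparison, collect at least three or four embryos per genotype across two or more litters, either all one sex or balanced within each genotype. Add the sex PCR to routine genotyping and process mutants and controls together. Then run pseudobulk analysis per cell type in edgeR or DESeq2, including litter and, if mixed, sex. Your existing pair can join that design, particularly if you add a female mutant and a male control.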